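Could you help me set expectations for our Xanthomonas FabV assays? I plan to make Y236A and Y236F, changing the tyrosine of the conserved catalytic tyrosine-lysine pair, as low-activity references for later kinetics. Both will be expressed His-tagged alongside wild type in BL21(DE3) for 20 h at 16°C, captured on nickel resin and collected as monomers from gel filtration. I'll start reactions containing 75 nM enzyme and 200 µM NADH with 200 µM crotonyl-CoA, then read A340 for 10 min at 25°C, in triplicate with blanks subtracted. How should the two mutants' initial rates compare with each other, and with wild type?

The conserved tyrosine uses its hydroxyl to polarise the thioester carbonyl and stabilise the enolate formed on hydride transfer. Both substitutions remove that hydroxyl. Phenylalanine preserves the ring and its packing, but cannot do this chemistry, so I wouldn't expect it to rescue much activity.

Misfolding could mimic a catalytic defect, particularly with the cavity left by alanine. However, it would have to disable nearly all the purified protein to explain a near-total loss. That is unlikely for a single active-site substitution if the protein is soluble and elutes as a monomer like wild type, and your gel filtration removes aggregates. Subtle local changes wouldn't spoil either mutant as a reference.

The detection floor matters more for ranking them. As a rough illustration, 75 nM enzyme turning over once per second consumes 4.5 µM NADH per minute, or 0.028 absorbance units per minute in a 1 cm path. A hundredfold slower mutant would change A340 by only about 0.003 over your whole run, comparable to uncertainty in the blank.

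Expect clear NADH consumption by wild type, with both Y236A and Y236F at or near background, roughly a few percent of wild type at most, and probably indistinguishable from each other. Fit only the early linear part of the wild-type trace, and report flat mutant traces as below your detection limit. Both should serve as low-activity references as planned. Ranking their residual rates would probably take micromolar enzyme and longer reads.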